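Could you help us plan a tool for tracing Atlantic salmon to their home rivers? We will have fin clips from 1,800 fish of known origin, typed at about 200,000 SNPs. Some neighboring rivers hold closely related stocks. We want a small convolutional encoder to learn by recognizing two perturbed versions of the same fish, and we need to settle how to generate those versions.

Start with random allele flips, and use masking as an extra. Simply blanking calls is tempting because it introduces no false genotypes. For dog clades on dense panels, though, it leaves a small encoder with around four times as many held-out mistakes as flipping, and blanking more heavily doesn't rescue it. That benefit isn't established for salmon or for differences as slight as those between your rivers, so build in a comparison.

1. Give every version its own flip rate and mask rate, each sampled uniformly from just above zero to 0.99.
2. At markers chosen for flipping, make homozygotes heterozygous, and turn heterozygotes into either homozygote with even odds.
3. Apply the mask afterward, and one-hot encode with missing as a fourth state.
4. Train with flips alone, masks alone and both, repeating each under different seeds.
5. Assign withheld fish to rivers using their three nearest training neighbors.

Score individual rivers, since that is the resolution you need. If flips beat masks by more than the seed spread, build the tool around them. Otherwise, adopt whichever option serves river assignment best.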